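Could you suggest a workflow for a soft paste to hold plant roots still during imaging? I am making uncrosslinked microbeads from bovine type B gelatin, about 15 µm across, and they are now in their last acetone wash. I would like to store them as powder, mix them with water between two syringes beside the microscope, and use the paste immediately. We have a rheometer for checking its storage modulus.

Most people would pull off the acetone overnight under high vacuum, assuming that anything unheated is harmless. However, that treatment can leave gelatin beads several times slower to wet. They must hydrate before shear can bond them, so a quick mix may give you a weak paste. This is known for a porcine type A gelatin, and its molecular cause is unsettled, so the checks below matter for your bovine material.

1. Give the drying the most care. Spread the beads thinly, with ventilation suitable for acetone, and leave them for 24 hours at atmospheric pressure, 25 °C and around 25% relative humidity.
2. Weigh them until the reading is steady, then cap the jar. Do not add a vacuum step for good measure.
3. Pipette 20 µL of water onto a little powder, and look for absorption in about one second. A powder can have a steady weight and still fail here.
4. Put 400 mg in one syringe and 1.6 mL of water in the other, excluding air. Make 100 round trips, one each second, at 25 °C.
5. Measure straight away between parallel plates at 25 °C, 1 Hz and 0.5% strain. Something of the order of 100 Pa is a rough guide, rising to a few kilopascals at 200 cycles, but your gelatin may differ.
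6. If the drop lingers or the paste is soft, mix three samples immediately and three after 60 minutes in water. Keep cycles, air and bead size alike, because each strongly affects stiffness.
7. If the wait restores stiffness, hydration was holding you back. Start soaking that batch an hour before each imaging session, and do so routinely for anything dried under vacuum.

If you can always soak ahead, the choice between air and vacuum should matter little for stiffness. Storage over desiccant is untested, so repeat steps 3 and 6 if you keep the jar that way.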